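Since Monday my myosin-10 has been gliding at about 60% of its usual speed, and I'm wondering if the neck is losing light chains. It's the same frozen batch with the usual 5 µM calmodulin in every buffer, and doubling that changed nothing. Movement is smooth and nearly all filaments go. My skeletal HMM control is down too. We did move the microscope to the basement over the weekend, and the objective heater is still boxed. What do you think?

It's very likely the temperature. The objective heater is off, the basement is probably cooler, and your HMM has slowed too. Gliding is steeply temperature dependent, and a drop of around 5 degrees can readily cost you 40% of the speed.

Light chain loss fits poorly. Extra calmodulin did nothing, skeletal HMM doesn't depend on it, and smooth movement of nearly all filaments suggests that your myosin-10 is healthy.

Here's what I'd do next:

- Reinstall the heater at its old setting and give it 30 to 60 minutes to equilibrate. An oil objective is a strong heat sink, so warming the slide alone won't last.
- Measure the temperature at the sample, ideally with a fine thermocouple in a drop of buffer on a coverslip oiled to the objective. In a colder room, the old setting may leave the sample below its usual temperature.
- Bring the final motility buffer to the assay temperature, and let each chamber sit on the objective for two or three minutes before recording.
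- Run HMM first to spare the myosin-10. Recording it before and after warming gives you a direct test, and once it recovers, you can return to myosin-10 with the usual 5 µM calmodulin.

If both remain slow at a verified temperature, check whether the move changed the acquisition settings. A different magnification changer position, binning or actual frame interval would scale every speed by the same factor, so image a stage micrometer and look at the timestamps. If those are right, make fresh ATP and assay buffer, since both motors share them.

Keep the recordings since Monday separate from your earlier data, and repeat any you need, because a temperature correction would only be approximate. It's also worth logging the sample temperature each session until you know how much the new room varies.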